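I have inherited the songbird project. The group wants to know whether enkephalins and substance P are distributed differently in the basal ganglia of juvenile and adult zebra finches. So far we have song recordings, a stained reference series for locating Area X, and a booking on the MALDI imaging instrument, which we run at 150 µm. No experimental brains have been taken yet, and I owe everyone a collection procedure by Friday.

My instinct is to dissect quickly and drop each brain into cold isopentane. But the peptidases would work until the tissue froze, survive storage, and probably start again as I melted each section onto its slide. Because losses differ between regions, I could mistake a degraded nucleus for one with little peptide. I need those enzymes permanently inactivated, which means heating the brain while it is fresh.

Here is my order of work.

1. I will bring a conductive heat stabilizer to 95 °C before touching a bird.
2. After decapitation, I will lay the entire unfrozen brain in the holder and evacuate it for good contact.
3. I will start the structure-preserving program for fresh tissue inside one minute. Juvenile skulls may open faster, so I must hold the delay equal across ages.
4. I will let the instrument finish its thickness-dependent cycle so that the center gets hot too.
5. Only then will I freeze the brain and put it at −80 °C.
6. After sectioning and imaging, I will apply root-mean-square normalization.

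Will heating ruin the anatomy? I should get a slightly flatter, drier brain with some little holes, which 150 µm pixels ought to tolerate. That seems a fair price for severalfold stronger signals from many intact peptides. If anyone later wants much finer images, I will inspect test sections first.

The support for this comes from a small amount of rodent work, so I should verify it in finches. I will prepare a few brains each way, confirm the peptide masses for this species, and calculate substance P(1–9) over intact substance P in each region. I want to see more parent together with less fragment after heating. If everything simply gets brighter, I have not demonstrated preservation.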